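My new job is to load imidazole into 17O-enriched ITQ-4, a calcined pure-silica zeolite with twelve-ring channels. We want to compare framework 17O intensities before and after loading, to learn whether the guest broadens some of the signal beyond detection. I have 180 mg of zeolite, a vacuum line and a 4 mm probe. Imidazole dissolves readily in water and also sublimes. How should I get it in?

The first thing anyone will ask is whether it fits, but twelve-ring channels are ample for so small a molecule.

My real difficulty is that I'll be interpreting lost signal, and a carrier liquid could remove the very nuclei I'm counting. If carrier and host share an element, and the host's bonds can reversibly open, the two may swap atoms. This needs only traces of liquid inside, and can leave the lattice looking as it did.

With an aqueous solution, ordinary oxygen could displace my framework 17O. I would see less intensity and credit imidazole with an effect that belonged to its solvent.

Several pure-silica zeolites exchange roughly 10–50% of their oxygen during a week's stirring in water, and neither hydrophobicity nor a lack of detectable silanols protects them. For ITQ-4 that is a suspicion, but one I can cheaply avoid. I'll dehydrate the powder, sublime dry imidazole into it in a sealed, evacuated tube, and normalise intensities to zeolite mass. If I'm forced to use solution, I'll first stir a small portion in water alone, matching the time and drying. A fall in its 17O intensity would reveal loss without any guest.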